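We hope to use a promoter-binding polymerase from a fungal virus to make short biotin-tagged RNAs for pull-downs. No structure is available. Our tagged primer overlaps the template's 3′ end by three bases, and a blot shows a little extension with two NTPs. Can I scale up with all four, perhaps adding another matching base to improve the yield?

Try a shorter overlap before scaling up. If this enzyme grips its template rigidly, pairing beyond the base in the incoming nucleotide site can leave the primer poorly seated. The NTP matching that base may then abolish extension, probably through competition, without making detectable unprimed RNA. Compare otherwise identical two-match and three-match primers in your partial mix, then with each missing NTP added, then with all four. Keep whichever extends well in the complete mix. Your enzyme may tolerate both, since the evidence comes from a different polymerase.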